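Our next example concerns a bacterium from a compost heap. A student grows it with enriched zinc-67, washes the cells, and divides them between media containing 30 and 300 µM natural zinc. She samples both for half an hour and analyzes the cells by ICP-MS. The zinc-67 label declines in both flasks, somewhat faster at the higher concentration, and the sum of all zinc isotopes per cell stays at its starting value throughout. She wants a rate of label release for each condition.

Before fitting, ask what the added zinc did to the cells. A chase near the concentration that halves growth can bring in metal faster than cells export it. The surplus may inhibit them and dilute their label, so that a stronger chase gives slower label loss. You would recognize that situation by a steep rise in total cellular zinc.

Now look at her isotope sum. It stays level at both concentrations, so zinc is leaving as fast as it enters. There is no surplus, and she can analyze both curves in the normal way.

She first subtracts the zinc-67 contributed by natural zinc, which leaves the retained label per cell. She then fits C(t) = C0 × exp(−kt), where C0 is the starting label and k is the rate constant. After checking that the fitted C0 agrees with the measured load, she calculates the initial rate as k × C0. She reports that rate, k and the fraction retained for each concentration. If the difference holds across replicates, the plain reading is right: the stronger chase releases label faster in these cells.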